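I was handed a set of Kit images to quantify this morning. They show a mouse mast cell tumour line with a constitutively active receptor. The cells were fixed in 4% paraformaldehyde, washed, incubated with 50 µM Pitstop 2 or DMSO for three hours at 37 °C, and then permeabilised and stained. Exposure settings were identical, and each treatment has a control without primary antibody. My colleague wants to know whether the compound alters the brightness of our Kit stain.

A rushed report would blame any dimming on receptor degradation, and that would be wrong for these slides.

I would have that worry with living cells. There, blocking clathrin appears to push active Kit into a filipin-sensitive pathway that depletes it in about three hours. To hold it at the surface, I would give 50 µM Pitstop 2 with 1 µg/mL filipin, then confirm membrane staining and an undiminished mature band. Reports on that are mixed, so I would also test vehicle and each drug separately.

These cells, however, were fixed before they met the compound. They cannot endocytose anything or deliver it to lysosomes, even at 37 °C. Filipin would have no uptake to block, and a reproducible difference would point to an effect on staining or fluorescence.

The ordinary comparison is therefore right. I will outline the cells, measure their mean intensity, subtract the matching no-primary background, and compare Pitstop 2 with DMSO across replicate slides. I will report the ratio with its uncertainty.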